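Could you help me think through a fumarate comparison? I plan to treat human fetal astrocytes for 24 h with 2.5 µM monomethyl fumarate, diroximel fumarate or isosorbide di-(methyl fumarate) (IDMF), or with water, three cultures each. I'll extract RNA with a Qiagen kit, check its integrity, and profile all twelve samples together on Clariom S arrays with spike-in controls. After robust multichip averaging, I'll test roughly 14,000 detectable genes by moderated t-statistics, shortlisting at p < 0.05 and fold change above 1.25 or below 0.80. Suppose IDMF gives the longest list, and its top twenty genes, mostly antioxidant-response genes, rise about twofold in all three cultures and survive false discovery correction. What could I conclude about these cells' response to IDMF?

You could conclude that 24 hours of 2.5 µM IDMF induces an antioxidant transcriptional response in these astrocytes, with the leading transcripts roughly doubling. That is the pattern expected from NRF2 activation, since fumarate esters modify cysteines on its repressor, KEAP1.

Could hybridization or processing have produced it? An artefact would have to favour all three IDMF samples over the controls and also pick out functionally related genes with different probe sequences. That is very unlikely with intact RNA, all twelve samples processed together and spike-ins to expose faulty arrays. Fixed differences in probe affinity largely cancel because each gene is compared with itself, and arrays tend to compress fold changes. A consistent twofold rise that survives false discovery correction does not need another platform to be believed.

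Your confidence is strongest for those twenty genes, while the rest of the list, selected at unadjusted p < 0.05, is exploratory. You can report that IDMF gave the most shortlisted genes of the three compounds at this concentration and time, led by a clear antioxidant response.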